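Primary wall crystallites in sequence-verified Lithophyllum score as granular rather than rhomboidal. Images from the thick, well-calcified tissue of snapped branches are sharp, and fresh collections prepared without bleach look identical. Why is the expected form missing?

The likeliest reason is the choice of tissue. Thick, well-calcified branch interiors are perithallus, where Lithophyllum's primary crystallites often look ragged or granular, possibly through dissolution and recrystallization within the living plant. Fresh, unbleached collections would therefore look the same. Regular rhomboids tend to be clearest in the hypothallus.

Fracture vertically and find the basal cells on the substrate, or a secondary hypothallus of prostrate cells overgrowing a buried conceptacle roof near the pore canal. Look between filaments for packed plates about 0.3 to 0.4 µm across. The difference may not hold everywhere, so compare several cells in each tissue at constant magnification, and record the tissue with every score. Without hypothallus, try epithallial and meristem side walls, scoring grains there as undetermined. Mount several tips for this, because the fragile outer layers often crumble on snapping.

If tissue makes no difference, consider which surface is exposed. A transverse snap tends to show the side walls in section, where plates resemble rods or grains, and the material filling the corners between filaments can also look granular. Look for places where neighbouring filaments have parted to reveal the outer wall face, immediately outside the radial secondary crystals.

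Should hypothallial walls remain granular in face view, prepare a species with published rhomboids alongside yours. If that control shows them in the same tissue, report granules as a real character of your material. Sequencing establishes the genus, but it does not guarantee that every member shares a crystal form described from a few species.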